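An MHC class I molecule needs a protein fragment in its groove to sit stably on the cell surface. I've been reading that rapid destruction of one abundant protein can increase the surface total of the variant carrying its fragment, probably by easing a shortage. Expressed per total, that fragment's display then seems to rise less than it does.

My other reading was on exon arrays, which detect splicing by subtracting a whole gene's change from that of each piece. When the IterPLIER algorithm summarizes genes and PLIER summarizes pieces, gene changes come out larger. Pieces of an induced gene then appear to be spliced out.

One problem is biological and the other computational, but in each the yardstick moves more than the correction allows for.

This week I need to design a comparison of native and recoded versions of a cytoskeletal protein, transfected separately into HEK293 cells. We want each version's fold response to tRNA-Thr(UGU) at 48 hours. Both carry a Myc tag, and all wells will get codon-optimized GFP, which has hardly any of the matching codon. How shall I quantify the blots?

I'm changing a resource used in making proteins, so a protein chosen as my yardstick could grow along with the signal. Dividing by GFP would put it where total MHC was, trimming a strong response. It could also mimic the array error: a recoded version that rose less than GFP would appear repressed, and I'd be explaining an inhibition that doesn't exist.

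Neither analogy proves that GFP moves, but for tRNA-Thr(UGU) in HEK293 cells it's known to rise, despite its codons. Reading of C-ending codons by a modified wobble uridine is one possible explanation. Unlike the array problem, this is a real increase, so I need a different reference measurement.

I'll stain for total protein and normalize native, recoded and GFP bands to it, each relative to its own zero dose. I'll run GFP through the titration without either target, and average independent transfections. Then I'll compare the sizes of all three responses, without assuming that recoding makes any of them zero.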